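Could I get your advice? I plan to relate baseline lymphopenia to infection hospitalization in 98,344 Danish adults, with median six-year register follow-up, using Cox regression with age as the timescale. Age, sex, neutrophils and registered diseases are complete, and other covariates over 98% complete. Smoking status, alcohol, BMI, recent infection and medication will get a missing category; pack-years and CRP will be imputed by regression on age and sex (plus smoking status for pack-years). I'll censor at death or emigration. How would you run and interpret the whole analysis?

Missing categories can leave residual confounding, and single regression imputation understates uncertainty. However, with under 2% missing per covariate, those participants would need extraordinarily different lymphocyte counts and infection risks to shift the estimate appreciably. That is unlikely, and a complete-case comparison is a sufficient check.

Illness already present at enrolment could both lower lymphocytes and cause admission. Your adjustment for diseases, CRP, medication and recent infection addresses much of this. To explain the whole association it would probably have to produce a marked early excess, which you can check by excluding the first two years.

I would run it as planned. Enter participants at their enrolment age, using delayed entry, and follow them to first infection hospitalization, death, emigration or the end of register coverage. Prespecify the lymphopenia threshold, keep high counts separate from the reference group, and fit age- and sex-adjusted and then fully adjusted models. Check Schoenfeld residuals and show the continuous relationship with a spline. Censoring at death correctly gives cause-specific hazard ratios, while absolute risks should use cumulative incidence with death as a competing event. Interpret the result as the adjusted association between one low baseline count and later hospitalization among people still alive, without claiming causation.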